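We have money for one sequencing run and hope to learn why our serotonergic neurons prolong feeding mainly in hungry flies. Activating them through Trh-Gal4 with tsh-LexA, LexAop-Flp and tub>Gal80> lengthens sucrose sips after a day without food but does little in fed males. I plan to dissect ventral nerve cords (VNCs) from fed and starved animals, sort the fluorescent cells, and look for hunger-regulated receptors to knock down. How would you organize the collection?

First establish which cells produce the longer sips, because your dissection may throw them away. This intersection can leave expression in a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) brain neurons. For now, your phenotype belongs to the VNC, SEL and PLP cells collectively. Starvation could change VNC transcripts regardless, giving you a convincing receptor list from the wrong neurons.

1. Stain several flies of the behavioral genotype for the effector tag and serotonin, and count labeled SEL and PLP cells.

2. If they are present, suppress the brain expression, verify that it is gone, and repeat the assay in fed and starved flies, with unlit siblings and illuminated genetic controls.

3. Activate SEL neurons with a selective driver. Their location matches sugar-responsive cells, although their role in prolonging sips remains a hypothesis.

4. Sequence the population that reproduces the effect. Collecting only cords is justified if the phenotype survives without brain expression and you want to study that contribution.

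If sequencing cannot wait, collect labeled brain and cord cells as separately barcoded samples, and treat candidates from both as provisional.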